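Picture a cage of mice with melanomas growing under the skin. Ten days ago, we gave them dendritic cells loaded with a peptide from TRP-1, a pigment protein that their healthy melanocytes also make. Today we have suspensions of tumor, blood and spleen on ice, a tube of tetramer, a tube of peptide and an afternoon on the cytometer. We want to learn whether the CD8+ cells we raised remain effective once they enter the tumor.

Most people would count tetramer-positive cells, count IFN-γ producers, and call the second a fraction of the first. The flaw is that the producers need not be tetramer-positive. Holding tetramer through washes takes enough receptors of sufficient affinity, and these self-reactive tumor cells may fall short. Bathe them in peptide for hours, though, and even impaired cells can manage a little cytokine. You can end up with more responders than your supposed total.

So run the assays on separate aliquots, subtract background, and show both numbers. Divide tetramer by IFN-γ and read that purely as a comparison of detection. If blood gives about one and tumor gives less, suspect missed cells. Check this yourselves, because the evidence is slim and the mechanism is inferred. Long-exhausted cells may go the other way.

Where, then, do you see the damage? Dilute the peptide in tenfold steps and scale each curve to its top-dose plateau. Low-avidity cells drop away sooner. Then ask whether tumor responders make less IFN-γ each and expose less CD107a. Compare them with spleen, since blood cells may be partly impaired too.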